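Can using less of a sample help you find more? It can when sheep are tested for a respiratory bacterium. DNA extracts from nasal swabs contain something that hampers the PCR test, and diluting them tenfold can turn negatives into positives. Any measurement that takes in a target's surroundings along with the target risks this, and pure standards give no warning.

Consider a training exercise in water chemistry.

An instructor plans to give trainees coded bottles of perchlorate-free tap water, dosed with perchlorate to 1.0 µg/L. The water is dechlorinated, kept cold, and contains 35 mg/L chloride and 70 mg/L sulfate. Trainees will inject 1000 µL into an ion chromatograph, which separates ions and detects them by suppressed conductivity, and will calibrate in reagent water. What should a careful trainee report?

The tap water is the swab extract, and its everyday salts are the troublemakers. They produce a huge peak, on whose trailing slope the tiny perchlorate peak is hard to measure. A flawless trainee could therefore be marked down. The veterinary fix is no help, since so little perchlorate cannot stand tenfold dilution.

The answer could be a beautifully repeatable 0.5–0.7 µg/L. That shortfall of 30–50% grows with larger injections and lower concentrations, and in real monitoring could disguise a breached limit. It doesn't appear in every laboratory, so the instructor should first compare the dosed water with an equal standard at 500, 700 and 1000 µL. The class should use a sensitive enough volume that recovers 85–115%, or else make its standards in the undosed tap water.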